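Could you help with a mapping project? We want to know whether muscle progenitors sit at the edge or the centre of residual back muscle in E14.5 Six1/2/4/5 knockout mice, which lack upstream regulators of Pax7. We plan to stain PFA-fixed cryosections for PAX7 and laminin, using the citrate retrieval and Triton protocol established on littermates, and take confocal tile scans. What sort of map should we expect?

Quite possibly a blank one. You are locating cells by a protein whose production your experiment disturbs. Whenever a perturbation weakens an identifying label, the affected cells can slip below detection while staying exactly where they were. Immunologists meet this when strong stimulation lowers CD161 on the surface of T cells, probably by drawing it inside, so that responding cells get classed as negative.

Your mutant progenitors probably contain less PAX7 each. A stain that looks excellent in littermates can therefore show none, and you might abandon the map while there are still cells to put on it.

In this genotype, citrate and Triton aren't enough. Put rehydrated sections in acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Expect a much reduced population to appear. The evidence is limited, and it isn't settled whether citrate should stay, so try citrate, acetone and both on adjacent mutant sections, with no-primary controls. Check that laminin staining survives, then map both genotypes with whichever treatment gives the clearest specific nuclear PAX7 in the mutant.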